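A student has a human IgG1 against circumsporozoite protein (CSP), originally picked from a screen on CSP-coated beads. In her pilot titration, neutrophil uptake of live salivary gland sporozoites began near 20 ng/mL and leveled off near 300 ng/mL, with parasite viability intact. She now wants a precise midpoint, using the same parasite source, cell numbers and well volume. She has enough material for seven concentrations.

Uptake follows Fc receptor clustering, which depends on bound antibody, which in turn depends on both concentration and the target's surface. A dose range therefore belongs to the target it was measured on. Ranges taken from CSP beads can be far too high for live sporozoites.

Her range came from live sporozoites under matching conditions, so it carries over. On a log scale, its center is √(20 × 300), or about 80 ng/mL. Twofold steps around that give 640, 320, 160, 80, 40, 20 and 10 ng/mL. She should run these with a no-antibody control and fit as usual.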